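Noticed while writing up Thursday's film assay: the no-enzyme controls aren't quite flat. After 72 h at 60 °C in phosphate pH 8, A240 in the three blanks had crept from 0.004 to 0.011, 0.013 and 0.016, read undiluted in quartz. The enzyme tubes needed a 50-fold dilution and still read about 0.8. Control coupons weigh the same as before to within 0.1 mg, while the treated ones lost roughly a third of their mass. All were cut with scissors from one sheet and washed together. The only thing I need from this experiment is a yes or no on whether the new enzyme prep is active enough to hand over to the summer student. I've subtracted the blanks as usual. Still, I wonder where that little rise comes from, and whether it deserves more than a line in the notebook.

It's a yes: the prep is active and can go to the summer student. The rise in the blanks deserves one line and no more.

Allowing for dilution, the enzyme tubes are at an A240 of about 40, while the blanks gained about 0.01. That is roughly 0.02% of the signal, so subtracting it changes nothing. The weights tell the same story independently, with a third of the mass gone from the treated coupons and no measurable loss from the controls.

The rise is most likely a trace of soluble material from the PET, either residual oligomers leaching out or very slight hydrolysis over three days in warm, mildly alkaline buffer. Even if it were all terephthalate, it would be under 1 µM, far too little for the balance to see. Plastic tubes can also release a little UV-absorbing material at 60 °C, and a few thousandths could simply be cuvette or baseline variation. If you're ever measuring very weak activity, a buffer-only tube beside the film blanks will show whether the film contributes, but there's no reason to run one now.

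For the notebook: "No-enzyme A240 rose from 0.004 to 0.011, 0.013 and 0.016 over 72 h, under 0.05% of the enzyme signal, probably trace leaching or background hydrolysis; subtracted. Control masses unchanged, treated coupons lost about a third. Prep active."

Hand it over in aliquots, with Thursday's conditions, these numbers and some film from the same sheet, so the student has a benchmark for their first run.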